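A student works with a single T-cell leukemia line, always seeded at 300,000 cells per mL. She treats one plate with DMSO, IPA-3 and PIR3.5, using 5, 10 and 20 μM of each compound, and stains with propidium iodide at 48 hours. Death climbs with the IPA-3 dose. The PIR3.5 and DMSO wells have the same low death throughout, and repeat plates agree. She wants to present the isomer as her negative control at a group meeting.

Start by comparing the PIR3.5 wells with DMSO. They match, so she can use her negative control as planned.

**1. When would this control mislead, and does that apply here?**

It misleads when PIR3.5 has substantial toxicity of its own, as it can in HL-60, and so overstates the background. Good behavior in a different line would offer no assurance. Her control wells, however, share the line, doses, density and duration of her IPA-3 wells, and they show no added death. The problem is absent.

**2. Must she adjust the curves for drug uptake?**

No. Differences in IPA-3 accumulation matter when sensitivity is compared across lines or seeding densities. She has one of each, so she can plot death against the nominal dose, showing all three treatments in the ordinary way.

**3. What should her slide say?**

It should say that IPA-3 kills this line in a dose-dependent manner and its inactive isomer does not, which argues against shared redox toxicity. As with any inhibitor, naming PAK as the cause would take an independent perturbation that gives comparable inhibition and death.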